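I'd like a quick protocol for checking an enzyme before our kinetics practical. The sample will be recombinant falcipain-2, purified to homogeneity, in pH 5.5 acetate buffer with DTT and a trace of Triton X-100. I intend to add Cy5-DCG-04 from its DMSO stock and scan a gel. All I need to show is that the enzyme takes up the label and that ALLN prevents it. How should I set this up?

Use the probe as it comes. An hour's pretreatment in NaOH is worthwhile for Triton extracts of ring-stage malaria parasites, where the standard ester labels many proteins besides active cysteine proteases. Your tube contains one purified protein, so nothing else is present to give extra bands.

Split the enzyme in two and preincubate for 30 min with either 10 µM ALLN or vehicle. Label both with 1 µM probe for 1 h at room temperature, run equal amounts on one gel, and scan for Cy5. Take a falcipain band that ALLN abolishes as your demonstration.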